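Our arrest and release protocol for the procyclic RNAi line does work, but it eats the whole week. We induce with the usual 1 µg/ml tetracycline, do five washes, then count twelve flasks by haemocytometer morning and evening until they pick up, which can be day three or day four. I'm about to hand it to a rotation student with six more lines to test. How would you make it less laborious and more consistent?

I'd start by lowering the tetracycline. At 1 µg/ml you are probably far above saturation, so residual drug may explain both the five washes and the wandering recovery time.

- Titrate your existing line at 0, 3, 10, 30, 100 and 1,000 ng/ml in a 24-well plate, going lower if 3 ng/ml still arrests fully. Choose the lowest dose giving full arrest in every repeat, since a borderline dose will be erratic. Check each new line likewise. If low-dose tetracycline stays erratic, try doxycycline, which may be more consistent. About 0.3 ng/ml is a starting point for bloodstream forms but may not suit procyclics, so titrate it and check recovery.
- Compare two and three washes against your current protocol, draining thoroughly and finishing in a new flask. Also try a shorter induction, as deeper depletion takes longer to reverse.
- Fix the starting density, serum lot and timing, and use frozen single-use tetracycline aliquots. Reseed at about 2 × 10⁶/ml, because dilute procyclics lag.
- Use a Coulter counter or volumetric flow cytometer, checked once against the haemocytometer. Failing that, fix aliquots in formaldehyde and count them in one sitting.
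- Count once daily, adding evening points only around recovery, and interpolate the time to first doubling as your endpoint.

Have the student freeze all six lines first, then test two or three at a time alongside yours, with mock-washed and continuously induced controls. Reinduce recovered cultures once to exclude RNAi escapers. If recovery still takes three days, protein resynthesis probably sets the pace, so release on Friday and leave the weekend for the lag, once you know that line's timing.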